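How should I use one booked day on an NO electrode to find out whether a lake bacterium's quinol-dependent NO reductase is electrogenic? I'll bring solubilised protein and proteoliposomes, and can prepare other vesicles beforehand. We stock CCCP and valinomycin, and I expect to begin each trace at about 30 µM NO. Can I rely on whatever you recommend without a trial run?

You can rely on the calculation and the logic of the controls. The ionophore and the best NO concentration need checking on your protein, so build those checks into the day.

1. Beforehand, make vesicles containing both your enzyme and an aa3-type oxidase, and others containing non-electrogenic cytochrome c-dependent NO reductase (cNOR).

2. Start by measuring the solubilised protein with nothing added, with solvent, and with each ionophore at its working dose. Pick one that doesn't alter the rate. CCCP at 10 µM works for one enzyme of your type, whereas valinomycin costs it up to about a third of its detergent activity. That rests on little evidence, so don't presume yours matches. Nor is inhibition established in liposomes, where both stimulate that enzyme similarly. If you must use an ionophore that inhibits, compare the two in vesicles. Never add the detergent loss back, as that could overstate the result.

3. Record coupled and uncoupled samples separately, right down to zero NO. Locate the fastest rate and read both traces at that concentration. About 5 µM suits the known enzyme, but use your own peak. Don't skimp here: above about 20 µM, its uncoupled liposomes are plainly inhibited while coupled ones aren't, so starting slopes give too small an effect.

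4. Calculate the respiratory control ratio as uncoupled rate over coupled rate, and replicate it.

5. Rule out a donor-generated gradient by repeating with another donor system. Check too that cNOR vesicles aren't stimulated at comparable turnover on a common donor, such as phenazine methosulfate with ascorbate.

6. Measure the oxidase's ratio with oxygen, since leaky vesicles drag any ratio towards 1. Between batches, compare the NO ratio divided by the oxygen ratio.

Treat a result near 1 as negative only if steps 2, 3 and 6 are satisfied. If it is repeatedly above 1 with clean controls, report support for electrogenicity and leave pumping and proton routes out of the claim.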